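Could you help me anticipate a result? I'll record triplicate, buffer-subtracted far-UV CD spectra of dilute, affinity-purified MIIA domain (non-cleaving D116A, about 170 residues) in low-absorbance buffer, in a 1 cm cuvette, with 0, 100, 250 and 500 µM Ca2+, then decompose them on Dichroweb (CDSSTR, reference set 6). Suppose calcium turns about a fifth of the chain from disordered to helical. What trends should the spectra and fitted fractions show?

You should see a coil-to-helix transition. As calcium rises, the signal at 222 nm should become more negative, the minimum near 200 nm should move towards 208 nm, and the signal at 190–195 nm should rise. A fully helical chain gives roughly −30,000 to −35,000 deg cm² dmol⁻¹ at 222 nm, so converting about 34 of your 170 residues should change the mean residue ellipticity by roughly −6,000 to −7,000. If the transition is two-state, the curves should cross near 203 nm.

Could the fitted trend depend on choosing CDSSTR and set 6? Algorithms and reference sets often disagree by several percentage points, especially when dividing signal among strand, turn and disorder. That would matter for a small change or a claim about strand content. Here the change is about 20 points in helix, which has the strongest and most distinctive spectrum. All four spectra receive the same analysis, so much of the bias cancels, and set 6 includes denatured proteins, which suits a partly disordered starting state. The change will also be obvious before any fitting.

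The straightforward expectation therefore holds. Fitted helix should rise by roughly 0.2 at saturation, mainly at the expense of the unordered fraction, with smaller shifts in strand and turn. Calcium affinity will determine whether this is spread across your titration or largely complete at 100 µM.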